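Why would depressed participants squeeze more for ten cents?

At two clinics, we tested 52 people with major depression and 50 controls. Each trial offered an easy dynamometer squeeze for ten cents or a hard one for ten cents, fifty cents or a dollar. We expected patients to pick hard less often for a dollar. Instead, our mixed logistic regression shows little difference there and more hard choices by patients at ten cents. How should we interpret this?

You may have a subgroup that picks hard regardless of payment. These inflexible responders can make up about a quarter of patients, against under a tenth of controls. With a share p of them, the group mean is p + (1 − p)f, where f is everyone else's rate. At f = 0.2, that imbalance alone gives patients roughly 15 extra percentage points. It can also cover up a deficit at a dollar. Normally distributed random effects may capture these people poorly.

1. Plot each person's choices by payment, marking always-hard and always-easy responders separately. Not every lab finds an imbalance, so this check matters.
2. Give their counts by group, with Fisher's exact test.
3. Run an identical model with and without them. Keep your planned analysis primary and label the addition exploratory.
4. Show both sets of contrasts and confidence intervals, at each payment and for a dollar minus ten cents.
5. Compare flagged and unflagged people on symptoms and calibrated force, adjusting for diagnosis.

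Exclusion automatically lowers the mean more where more always-hard people are removed. If conclusions change, present the frequency of inflexibility and the behavior of flexible responders as two findings. The cause is unknown, so avoid calling it high motivation.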